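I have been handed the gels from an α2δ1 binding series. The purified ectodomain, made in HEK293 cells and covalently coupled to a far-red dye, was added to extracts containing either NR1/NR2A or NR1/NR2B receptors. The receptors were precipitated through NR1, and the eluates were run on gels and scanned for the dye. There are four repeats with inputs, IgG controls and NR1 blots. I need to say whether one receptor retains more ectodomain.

I should quantify the existing scans in the ordinary way. For each repeat, I will confirm that the bands are unsaturated, subtract the matching IgG signal, and divide by the amount of NR1 captured. I will also check that both extracts received the same amount of labeled protein.

With α2δ1, I do have to consider whether the readout could overlook part of the bound material. That can happen on a Western blot, where partners may carry differently modified pools and an internal antibody may recognize only some, possibly because of their sugars. In that case I would score each precipitate with antibodies to the α2 N terminus and δ1.

Here, though, the signal comes from dye attached before binding. The ectodomain is glycosylated, but no antibody has to recognize it for either capture or detection. A hidden α2δ1 epitope therefore cannot empty a lane, and extra probes are unnecessary.

I will compare the normalized values within each repeat and report the difference and its spread as retention of the labeled ectodomain under these conditions.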